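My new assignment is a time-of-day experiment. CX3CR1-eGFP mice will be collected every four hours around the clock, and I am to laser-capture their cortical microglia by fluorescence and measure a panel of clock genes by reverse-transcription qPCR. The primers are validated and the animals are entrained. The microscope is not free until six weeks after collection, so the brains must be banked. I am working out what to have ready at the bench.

I need sucrose solutions and no fixative. Freezing straight away would probably leave the cells too faint, and fixing would cost me template for qPCR just as it does for sequencing. Each mouse gets 20 ml of phosphate-buffered saline by perfusion, then 20 ml of buffered 20% sucrose. Each brain gets an equally long, overnight-length soak in cold 30% sucrose before −40 °C isopentane and −80 °C storage. The evidence is narrow, so I will first check a spare brain for visible cells after ethanol, xylene and drying, and an RNA integrity number above 8.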